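After a week in low oxygen, natural killer cells in mixed blood cultures make more interferon than controls, which suggests stimulation. On day three, however, they make less. The controls probably lose output as they divide. Whenever groups keep changing at different rates, a late comparison can misstate both the size and the direction of an early difference.

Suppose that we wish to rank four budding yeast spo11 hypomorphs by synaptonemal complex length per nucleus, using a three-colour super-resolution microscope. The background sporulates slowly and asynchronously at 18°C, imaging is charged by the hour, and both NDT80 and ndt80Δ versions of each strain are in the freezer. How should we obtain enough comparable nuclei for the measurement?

The economical choice seems to be to let nuclei accumulate at one stage, but that gives the measured process extra time to run. Two days of ndt80 arrest would correspond to the week of culture, and synapsis to interferon output. Severe alleles could then appear mild. Unlike the blood cultures, however, the misleading change here is in the affected group, and wild type, which synapses fully with or without arrest, would give little warning.

Prolonged arrest takes some severe hypomorphs from occasional short stretches to synaptonemal complex in nearly every nucleus, probably because breakage continues. Others gain little, which can upset the ranking. We should suspect the same of measured lengths, and better optics cannot correct it.

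Thaw the NDT80 strains and find each one's prophase peak on an ordinary microscope, starting around 30 hours. Co-stain for Red1 and Zip1, and mark at least 100 nuclei per strain by Red1 alone, searching additional spreads if necessary. Then spend the booked hours measuring Zip1 in those nuclei.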